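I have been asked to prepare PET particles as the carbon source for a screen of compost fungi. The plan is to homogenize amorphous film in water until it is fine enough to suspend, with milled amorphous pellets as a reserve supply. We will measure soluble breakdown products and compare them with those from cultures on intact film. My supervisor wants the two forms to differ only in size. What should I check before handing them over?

Above all, I need to compare the glass-transition heat-capacity step, ΔCp, in particles and intact film. I will use differential scanning calorimetry, calibrated for heat capacity, and take the first heating, since melting wipes out the history.

Crystallinity alone would mislead me. Long wet homogenization turns some of the film's mobile amorphous material rigid while crystallinity hardly moves, and only mobile material produces the step.

With everything per gram, my mobile fraction is ΔCp/(0.405 J/(g·K)). Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallization enthalpy, divided by 140 J/g. Whatever remains of the whole is the rigid amorphous fraction.

The reserve pellets will go into liquid nitrogen before milling, and their powder gets the same comparison against whole pellets.

A shift is not known to slow the breakdown of homogenized film, so I won't use it to predict what the fungi will do. I will hand over the particles with all three fractions listed, and if the step has shrunk, I will tell my supervisor that more than size differs.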